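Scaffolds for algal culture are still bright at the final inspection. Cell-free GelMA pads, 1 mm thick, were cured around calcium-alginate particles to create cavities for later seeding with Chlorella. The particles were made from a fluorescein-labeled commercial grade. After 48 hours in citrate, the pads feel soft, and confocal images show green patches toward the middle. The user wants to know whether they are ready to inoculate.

The likely cause is alginate that has dissolved but cannot get out. Citrate strips away calcium without cutting the polymer, and crosslinked GelMA probably holds back long chains. Commercial material can be around 170 kDa even when sold as low viscosity. Pads soften well before they are clear, so disregard their feel.

To correct this, start again with alginate reduced to roughly 16 kDa. Keep a covered 20 mg/mL aqueous solution stirring at 80 °C for three days. Dialyze it against water in 3.5 kDa tubing, since 12–14 kDa tubing may lose the product, and freeze-dry it. Make new pads from this stock and give them 48 hours at 37 °C in phosphate-buffered saline containing 55 mM sodium citrate. Rinse before seeding.

Verify the fix yourself, because the evidence is qualitative and laboratories disagree. Compare the centers of labeled pads before and after leaching, with the original alginate as a control. If patches persist, extend the soak and measure chain length by gel permeation chromatography if available.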